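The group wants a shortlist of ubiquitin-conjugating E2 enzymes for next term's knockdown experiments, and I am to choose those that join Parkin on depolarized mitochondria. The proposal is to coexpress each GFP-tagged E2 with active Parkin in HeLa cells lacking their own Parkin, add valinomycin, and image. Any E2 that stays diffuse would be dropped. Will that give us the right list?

E2 binding is transient, and GFP tagging with active Parkin misses even UBE2L3. I could discard a real partner that way.

I need to trap the interaction. Catalytically dead Parkin C431A is recruited poorly with HA or EGFP, but the oligomeric Ash tag lets it accumulate through phospho-ubiquitin binding without depositing any ubiquitin. That would mislead me about whether recruitment needs catalysis, but here it is useful. Ash-Parkin C431A paired with an E2 fused to tetrameric Azami-Green does reveal UBE2L3 recruitment.

I'll build each candidate as an Azami-Green fusion, keeping its catalytic cysteine and removing any membrane anchor. After coexpressing it with Ash-Parkin C431A, I'll give 10 μM valinomycin or DMSO for 3 hours. UBE2L3 will be my positive control and binding-defective UBE2L3 F63R my negative. Some fusions form dots at baseline, so only mitochondrial signal gained on depolarization counts.

A recruited E2 can still support little ubiquitination. I'll shortlist by trapping, then test activity separately before we order knockdown reagents.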